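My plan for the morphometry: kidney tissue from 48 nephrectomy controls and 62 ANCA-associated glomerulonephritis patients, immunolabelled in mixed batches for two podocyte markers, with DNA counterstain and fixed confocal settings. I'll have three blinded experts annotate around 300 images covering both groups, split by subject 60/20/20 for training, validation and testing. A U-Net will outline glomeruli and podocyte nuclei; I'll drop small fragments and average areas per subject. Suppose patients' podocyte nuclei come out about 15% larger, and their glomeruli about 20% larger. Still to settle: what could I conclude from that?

I first ask what this kind of segmentation relies on. It is most straightforward in intact glomeruli, with clear tuft borders and bright, separate podocyte nuclei. ANCA-associated disease brings crescents, necrosis and weaker marker expression, so a network trained on healthy tissue could merge nuclei or misplace borders. But this one learns from expert outlines of both groups and is tested on separate subjects. To manufacture the result, it would have to widen patients' nuclei by about 7% and their glomeruli by about 10%, consistently across subjects. Scattered errors would not do that, and a bias that large should show when predicted and annotated areas are compared by group in the test set. I think it unlikely.

I also wonder whether faint nuclei and the fragment filter could remove small profiles selectively in patients, raising their average. That would require losing a sizeable share of them. Dimmer staining would also tend to shrink the remaining outlines, and the filter would not explain larger glomeruli. With two markers, mixed batches and fixed settings, I would expect only a minor distortion.

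I would conclude that patients have larger podocyte nuclear and glomerular profiles than these nephrectomy controls, by about 15% and 20% in area. That is consistent with hypertrophy of surviving podocytes and with glomerular enlargement, which may include inflammatory expansion. The areas alone do not establish podocyte loss, whole-cell size or which change came first, but I would read the size differences as real.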